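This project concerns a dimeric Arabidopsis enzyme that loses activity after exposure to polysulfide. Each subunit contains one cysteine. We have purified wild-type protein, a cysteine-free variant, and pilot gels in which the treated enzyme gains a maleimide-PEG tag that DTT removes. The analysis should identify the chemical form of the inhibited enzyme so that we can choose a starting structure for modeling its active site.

We will reserve an unlabeled aliquot of every reaction and use it to measure crosslinking, defined as dimer intensity divided by the sum of dimer and monomer intensities. This takes priority because sulfur bridges can break during PEG labeling. An enzyme that was entirely crosslinked could then be mistaken for a persulfidated monomer, and we would model the wrong species.

Each unlabeled aliquot will run beside a labeled aliquot and one given label followed by excess DTT, on non-reducing SDS-PAGE without boiling. Reduced, copper-oxidized and cysteine-free samples will be handled identically.

Protein that starts as monomer and gains removable PEG will be assigned a probable persulfide or longer chain. Dimer converted to tagged monomer will be assigned a probable labile sulfur bridge. Dimer that withstands labeling but yields to DTT will be considered consistent with a disulfide. Pilot gels lacking unlabeled lanes will remain unassigned between the first two categories.

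Evidence for this cleavage is qualitative and comes from one repressor, so our paired lanes will test whether it occurs here. Intact masses covering both monomer and dimer will check for 32 Da sulfur additions.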